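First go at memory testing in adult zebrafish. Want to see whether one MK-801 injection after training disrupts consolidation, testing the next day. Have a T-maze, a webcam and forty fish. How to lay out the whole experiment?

I'd use one session of rewarded training, giving consolidation a clear start. Pilot with eight fish, then randomize sixteen each to saline and MK-801, balancing sexes.

1. House fish identifiably at 26 to 28°C. Habituate them to the maze for three days, first in groups, then alone, and record arm preference.
2. Withhold food for 24 hours. Run about ten trials of up to two minutes, rewarding the less preferred arm, marked with a pattern. Change water between fish.
3. Confirm that saline-injected pilot fish remember overnight. If they don't, try a shoal reward or one-trial avoidance.
4. Immediately after training, briefly anaesthetize and inject intraperitoneally at 10 µL/g with a 33 to 35 gauge needle, under your approved protocol. Try 0.2 mg/kg, a rodent-derived starting dose, checking next-day swimming in the pilot. If injection proves difficult, 20 µM immersion for 15 minutes is an established alternative.
5. At 24 hours, film a five-minute probe from above, without food and blind to treatment.
6. Compare the proportion of arm time spent in the trained arm, using one value per fish and adjusting for baseline. Record first choice, distance and freezing too.

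Weaker preference with normal swimming supports disrupted consolidation, although these numbers will only detect a large effect. Follow up with injections delayed six hours to test timing specificity.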